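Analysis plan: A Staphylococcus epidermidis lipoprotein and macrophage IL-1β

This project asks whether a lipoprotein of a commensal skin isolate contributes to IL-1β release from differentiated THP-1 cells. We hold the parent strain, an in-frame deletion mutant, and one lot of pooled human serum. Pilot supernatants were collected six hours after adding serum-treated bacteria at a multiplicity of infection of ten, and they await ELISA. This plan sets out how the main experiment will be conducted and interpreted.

The conventional analysis compares cytokine at equal multiplicity and treats a tie as no contribution, but it assumes that both strains reach the same intracellular dose. An opsonized mutant may be internalized in greater numbers, offsetting weaker induction by each bacterium. Reduced internalization would instead inflate the apparent contribution. Further replication corrects neither bias.

Design. Every run will cross strain, opsonization, and cytochalasin D treatment. We will plate inocula, compare growth in infection medium, and confirm antibiotic killing of both strains. A brief centrifugation will be followed by 30 minutes of uptake and one hour of antibiotics.

Measurements. One set of wells will then be washed, gently lysed, and plated for colony-forming units (CFU). Another will remain in antibiotics until six hours, when each well will supply both IL-1β and CFU.

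Percent uptake = 100 × intracellular CFU / inoculum CFU.

Percent survival = 100 × six-hour CFU / initial intracellular CFU.

Because rapid killing depresses plate counts, we will also stain bacteria with separate colors before and after permeabilization, counting those with the second color alone as internal. These images will verify the block in both strains.

Primary decision rule. No result will be ascribed to uptake without support from the verified block or from inocula titrated to matched intracellular loads. IL-1β can arise from extracellular bacteria, and evidence on its dependence on uptake is mixed across systems. Equal release with a larger mutant load will suggest masking if blockade reduces release or load matching reveals a deficit. Unchanged release under blockade will preclude that attribution.

Reporting. Since opsonization can itself dampen IL-1β, a deficit restricted to unopsonized bacteria will not establish masking. We will not rely on cytokine-to-CFU ratios, which require linearity. Agreement in uptake, survival, and release will be reported as no detectable contribution at comparable load, allowing for redundant stimuli. The pilot lacks uptake data and will describe only release at equal opsonized input.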